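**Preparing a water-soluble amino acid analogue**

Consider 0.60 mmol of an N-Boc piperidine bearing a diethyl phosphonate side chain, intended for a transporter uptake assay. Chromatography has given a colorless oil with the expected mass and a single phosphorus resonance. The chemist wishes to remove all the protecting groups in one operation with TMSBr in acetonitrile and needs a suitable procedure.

The telling detail is that a secondary amine will be unmasked alongside 1.2 mmol of ethyl bromide. Irreversible N-ethylation can follow at room temperature. Withholding base is unreliable because the anhydrous mixture may generate too little acid.

Include 3-mercaptopropyl silica together with triethylamine to capture the alkylating agent. The silica mass in grams is substrate mmol times thiol equivalents, divided by loading. Four equivalents at 1.2 mmol/g therefore require 2.0 g.

Suspend the dry silica, substrate and 2.4 mmol of triethylamine in dry acetonitrile under nitrogen. Add 4.8 mmol of TMSBr dropwise at 0 °C, then stir at room temperature until deprotection is complete, typically 12–48 hours. Filter, rinse and evaporate. Treat the residue with aqueous methanol for an hour, extract the silica with the same solvent, and desalt by reversed-phase chromatography.

These quantities are starting points drawn from narrow precedent, so test a portion. After desalting, a mass 28 units high with ethyl methylene signals near 3.2 ppm calls for more thiol and a shorter reaction.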